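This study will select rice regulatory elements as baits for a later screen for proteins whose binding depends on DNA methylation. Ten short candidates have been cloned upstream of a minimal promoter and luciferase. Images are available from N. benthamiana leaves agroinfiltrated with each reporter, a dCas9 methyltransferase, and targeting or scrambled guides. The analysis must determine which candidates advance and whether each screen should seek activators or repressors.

Selection will await a dCas9-TET1 demethylation arm. Host methylation of the reporters could erase the contrast in the existing images and make us discard useful baits.

Central and terminal guides will be infiltrated and analyzed separately because editing is probably local. Each guide and a scrambled control will accompany active TET1, dead TET1 and dCas9 alone within leaves.

The endpoint is R = (targeting/scrambled, active TET1) ÷ (targeting/scrambled, dead TET1). We will test log R against zero with plants as replicates. Elements with R below one will be prioritized for methylation-dependent activators, and those above one for repressors. Methyltransferase results, with a matching dead control, will be read oppositely. Comparable changes with inactive effectors will be flagged as binding artifacts. Promoter-only and methylation-independent reporters must not respond.

Because evidence for host methylation is indirect and no general effect size is known, we will bisulfite sequence targeted and scrambled samples. Nulls without a methylation change will remain unresolved. Saturated elements will undergo gain-of-methylation testing in methylation-free S. cerevisiae, although failure there will not disqualify them.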